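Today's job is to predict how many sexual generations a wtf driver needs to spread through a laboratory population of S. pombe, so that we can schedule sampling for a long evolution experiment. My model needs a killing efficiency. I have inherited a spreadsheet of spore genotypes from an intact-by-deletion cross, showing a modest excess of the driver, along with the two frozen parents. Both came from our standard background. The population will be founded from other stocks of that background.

I could put the spreadsheet's transmission into k = 2 − 1/T, but that assumes no driver-free spores were protected. Gene conversion in a routine cross can turn a paralog into an antidote, even within one background. I would then underestimate killing and might sample too late. Nobody knows how often this happens, so I will check.

Before modeling, I will rank paralogs by similarity to the driver's poison, favoring antidote-only genes. I will sequence those and the driver completely, from unique flanking primers, in both frozen parents. The founders need the same check, since a suppressor there would slow the real spread. Aligning the alleles with the reference, each other, and the driver should expose copied tracts or altered repeat counts, especially toward the last exon.

If I find a suspect, I will delete it in both parents and compare crosses, because sequence alone proves nothing. Only a suppressor-free cross will supply k. If the founders carry a confirmed suppressor, I will replace them or model it as a second locus.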